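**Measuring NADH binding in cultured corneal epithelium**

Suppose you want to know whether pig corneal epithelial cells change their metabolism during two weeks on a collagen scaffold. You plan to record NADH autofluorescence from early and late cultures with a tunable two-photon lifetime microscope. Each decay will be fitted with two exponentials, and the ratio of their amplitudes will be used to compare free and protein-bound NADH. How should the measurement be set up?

Begin by finding out whether the lifetime depends on excitation wavelength. In monolayers of undifferentiated neonatal human keratinocytes, mean lifetime in the NADH channel grows by about half between 725 and 810 nm. The likely contributor is keratin, whose emission overlaps that of NADH and whose 1.5 ns decay lies in the bound NADH range. Two exponentials can fit well regardless, so the fit gives no warning. The rise has not been established in pig cornea, but these cells are rich in keratin and need checking.

1. Prepare early cultures, late cultures and fibroblasts in the same imaging buffer. Dermal fibroblasts lack a clear rise and serve as a reference.
2. Record the same fields at 725, 750, 780 and 810 nm. Match power and pulse width, and gather similar photon counts.
3. Return to 725 nm to check for photodamage. If the value has moved, repeat on fresh fields with less exposure.
4. Calculate the amplitude-weighted mean, (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a is amplitude and τ is lifetime, and plot it against wavelength.

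A rise confined to the corneal cells reveals the problem, though it cannot tell you which molecule is emitting. If both cell types rise, or the corneal value sits near 1.5 ns throughout, the test is undecided and you should assume interference. A short, flat lifetime leaves room for a constant background, but justifies keeping the ordinary analysis at 725–750 nm.

Where interference is found or assumed, try a single wavelength within 720–750 nm, below the start of any rise, and collect near 470 nm. These settings have not been shown to improve metabolic estimates in cells, so call the free-to-bound ratios apparent. Two weeks is also long enough for keratin abundance to change. Measure oxygen consumption in matching early and late cultures before you describe any difference as metabolic.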